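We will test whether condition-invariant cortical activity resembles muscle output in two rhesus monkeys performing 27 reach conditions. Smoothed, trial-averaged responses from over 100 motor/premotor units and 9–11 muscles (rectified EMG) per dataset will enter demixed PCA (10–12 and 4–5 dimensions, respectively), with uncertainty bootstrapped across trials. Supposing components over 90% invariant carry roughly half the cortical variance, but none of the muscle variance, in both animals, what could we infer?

Cortex is allowed 10–12 dimensions and muscle only 4–5, which raises the question of whether cortex simply has more room to separate out an invariant component. For that to explain the result, either the muscle signal would have to lie beyond the cutoff, or the cortical signal would have to depend on the extra dimensions.

Neither fits a gap of half the variance against none. Muscle activity during reaching is strongly correlated, so four or five dimensions should capture most of the variance in 9–11 muscles. A separable signal approaching half of it would be among the first retained. Likewise, the later cortical components are the smallest, so trimming to five would alter the percentage but should leave substantial invariant activity. With 27 conditions, unrelated responses would put only roughly 4% of their variance in the common mean, and extra components cannot turn that into half. The unequal counts could affect minor components, but should not change this contrast.

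We would therefore infer, with the bootstrap giving the precision and the second monkey providing replication, that motor and premotor cortex contain a large, separable condition-invariant signal with no comparable component in the recorded muscles. The muscles may still share some activation across reaches, but it remains mixed with reach-specific activity. The cortical signal would thus not be a simple reflection of that output, and would be consistent with an internal process common to all reaches, such as the transition from preparing to moving.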